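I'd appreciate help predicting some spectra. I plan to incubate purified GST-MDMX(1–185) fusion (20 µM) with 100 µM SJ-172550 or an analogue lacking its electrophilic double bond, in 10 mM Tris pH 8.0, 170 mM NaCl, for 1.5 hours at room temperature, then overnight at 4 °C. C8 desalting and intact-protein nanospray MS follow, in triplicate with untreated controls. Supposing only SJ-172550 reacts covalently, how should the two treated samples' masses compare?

Let's follow the protein from tube to spray. Michael addition loses no atoms, so each SJ-172550 adds about 429 Da. Noncovalently bound analogue should come off during denaturing C8 desalting.

Could our handling remove the adduct? This addition can reverse, but the fivefold excess of compound stays present overnight. Tris is a much poorer nucleophile than thiolate, salt does little, and we have added no competing thiol, assuming the purification glutathione was removed. Free compound disappears only on the C8, where the usual acidic solvent slows elimination. Substantial loss would require reversal within minutes in acid, so prompt analysis should preserve a clear signal.

Then we have the GST tag, which brings four cysteines of its own. It may well collect some adducts. Exclusive reaction there would require the MDMX cysteines to be essentially unreactive, which seems unlikely, and even then the fusion would gain mass. The tag therefore affects how many adducts we see and where we can assign them, without changing the direction of the comparison.

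We should expect the analogue sample to match the untreated mass, while the SJ-172550 sample shows peaks heavier by about 429 Da and probably multiples of it (858, 1,287 Da), perhaps alongside unmodified protein. Those steps are easily resolved on a protein of roughly 47 kDa. This would show covalent modification of the fusion that depends on the double bond. Assigning it to MDMX itself would take tag cleavage or site mapping.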